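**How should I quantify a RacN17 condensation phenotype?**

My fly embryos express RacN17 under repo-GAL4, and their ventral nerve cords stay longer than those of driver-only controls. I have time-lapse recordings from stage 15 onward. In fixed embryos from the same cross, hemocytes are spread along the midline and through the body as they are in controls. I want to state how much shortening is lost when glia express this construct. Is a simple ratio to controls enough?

Yes, the ratio is fine.

RacN17 causes trouble when people put it in hemocytes as a substitute for getting rid of them. Those cells get stuck in the head and go on laying down collagen IV, and the embryos end up with gut hernias, misshapen cords and a stronger block than hemocyte loss produces. Your driver is glial, though, and your hemocytes disperse normally. You have no pileup of secreting cells, so you have no reason to add a hemocyte ablation.

Measure each cord at the same starting and finishing ages, and divide the decrease in length by the starting length to get S. Then take 1 − mean S(RacN17)/mean S(control), with a confidence interval based on embryos. It is worth doing this separately for roughly the first three hours and the following nine, since the fast and slow phases may respond differently. As with any length measurement, count kinked or broken cords and present them separately.

Describe the answer just as you proposed, as the shortening lost when glia express dominant-negative Rac.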